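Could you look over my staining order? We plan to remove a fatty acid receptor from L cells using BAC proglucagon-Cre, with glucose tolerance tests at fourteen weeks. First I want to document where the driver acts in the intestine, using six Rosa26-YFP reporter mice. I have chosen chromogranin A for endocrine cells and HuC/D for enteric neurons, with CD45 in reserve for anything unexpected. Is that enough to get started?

Change the order to GLP-1, vimentin and α-smooth muscle actin. This driver also marks hormone-negative mesenchyme within villi, and your three antibodies would leave it nameless. Neither mesenchymal marker catches every such cell, so buy both.

1. Harvest at fourteen weeks, including proximal duodenum. The mesenchymal label develops postnatally.
2. Make lamina propria a main scoring compartment, separate from epithelium. Survey many villi for patches of YFP-positive spindle cells or strands resembling lacteals.
3. Identify cells in confocal stacks by location, outline and GLP-1 together, since a minority of L cells carry vimentin.
4. Per mouse and segment, count YFP/GLP-1 double positives. Divide by total GLP-1 cells for coverage and by total YFP cells, stroma included, for specificity. Note the proportion of villi with labelled cores.
5. If cores are labelled, assay receptor expression and floxed-allele recombination in separated epithelium and stroma, and trace again in knockouts.

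Stromal effects are known only for a tumour suppressor, so your receptor may be unaffected. If both fractions express it, confirm any glucose phenotype with an epithelium-restricted Cre.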